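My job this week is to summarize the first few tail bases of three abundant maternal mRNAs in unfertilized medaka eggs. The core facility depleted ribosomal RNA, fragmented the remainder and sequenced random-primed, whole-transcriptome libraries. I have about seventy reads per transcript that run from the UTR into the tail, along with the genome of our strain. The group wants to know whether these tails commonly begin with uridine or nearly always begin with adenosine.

The usual approach is to count bases at each tail position, and its weakness is that the counts inherit whatever the library favors. That becomes serious with 3′ adapter ligation followed by gene-specific PCR, which can show U about as often as A at the first position when other methods find little. With such data, I would need an independently prepared library before interpreting the peak.

These libraries, though, were randomly primed from fragmented, ribodepleted RNA. No adapter-anchored, gene-specific PCR was involved, and there was no thymidine-ended primer selecting A-ended tails. That concern doesn't apply, so I'll go ahead and count.

1. I'll align the UTR portion of each read to our genome and locate where templated sequence stops. Cleavage sites can vary, so I'll do this read by read. A U that matches the genome at the boundary won't count as added.

2. I'll remove sequencing adapter and poor-quality ends, and count overlapping mates once. The remaining untemplated bases are the start of the tail.

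3. For each transcript, I'll divide the number of reads with U at a given tail position by the number reaching that position. I'll do the same for A, C and G, stopping when coverage gets thin.

4. I'll report whether non-A bases occur, how frequent they are and where they fall, with raw counts and binomial confidence intervals. Seventy reads will separate about half from a few percent, which answers the group's question. They won't resolve small differences between transcripts.

5. I'll look through any U-containing reads to check the alignment and see whether adenosines follow.

The summary will cover only the first few positions, because these fragments needn't reach the RNA's true end and can't give me full lengths or terminal additions. Within that scope, I'll state the library type and report the fractions as measured, without ordering another experiment.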